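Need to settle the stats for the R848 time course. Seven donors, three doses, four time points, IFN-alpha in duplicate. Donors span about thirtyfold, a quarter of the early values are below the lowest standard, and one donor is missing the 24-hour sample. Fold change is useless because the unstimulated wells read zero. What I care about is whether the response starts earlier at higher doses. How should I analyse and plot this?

I'd use time to a fixed threshold as the primary analysis, because it addresses onset directly and handles the low values without substitution.

1. Average duplicates and define onset as the first time point above the lowest standard, using one consistent rule for pairs that straddle it. Rank cultures that never cross as latest.
2. Test for earlier onset with increasing dose using Page's trend test, with permutations within donors to handle ties. Report how many donors were earlier, tied or later at high versus low dose.
3. Keep the donor missing 24 hours, ranking all three doses over the time points they share.
4. Plot concentration against time on a log axis, with one panel per donor and one colour per dose. Mark the quantification limit and show values below it as open symbols.

For effect sizes, fit log concentration with a left-censored mixed model, for example in brms, with dose, categorical time, their interaction and a donor intercept. Avoid substituting zero or half the limit, which distorts exactly the early points you care about.

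A larger response crosses a threshold sooner even with identical kinetics, so also compare time to half of each complete curve's maximum. If only the threshold time shifts, say "detectable earlier." If most onsets tie, you need closer early sampling.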